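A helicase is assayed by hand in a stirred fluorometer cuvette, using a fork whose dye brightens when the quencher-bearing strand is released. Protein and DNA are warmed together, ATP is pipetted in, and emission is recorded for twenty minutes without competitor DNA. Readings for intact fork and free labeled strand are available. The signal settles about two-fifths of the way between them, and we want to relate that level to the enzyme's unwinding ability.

Emission S is a weighted sum of paired and free strands, so the unwound fraction is F = (S − Sfork)/(Sfree − Sfork). In a simplified model with effective unwinding and re-pairing constants u and r, dF/dt = u(1 − F) − rF. The plateau is therefore u/(u + r).

But u depends on how much enzyme is in a productive state, which can depend on what it encountered before time zero. One plateau thus cannot distinguish an intrinsically weak enzyme from an unfavorable preincubation. Separating them requires changing the history while fixing the composition.

1. Above all, compare enzyme warmed with DNA and started with ATP against enzyme warmed with ATP and magnesium and started with DNA. Use five minutes at 37 °C for each, ending at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. A twofold difference is possible.

2. Waiting consumes ATP, approximately basal kcat × preincubation enzyme concentration × time. Vary both time and ATP, since excess can inhibit.

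3. Real traces may have two phases, so fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded term. Compare total amplitudes and rates, noting that DNA-started rates include binding.

4. ATP may dissociate oligomers, so test size-exclusion fractions separately. A gain in monomers points beyond dissociation.

5. Productive loading depends on the substrate, so vary the 3′ and 5′ tails.

6. Because u includes rebinding, measure single events separately by adding ATP plus excess single-stranded trap to preloaded complexes. Strands added to reduce r may likewise trap enzyme.

7. Require any gain to disappear with an ATPase-dead mutant, and state order, substrate and turnover regime beside each yield.

Equal plateaus direct attention to reannealing, inactivation and ATP depletion. Unequal ones neither identify a mechanism nor exclude reannealing. The supporting evidence covers just one helicase, so step 1 must establish whether yours responds.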